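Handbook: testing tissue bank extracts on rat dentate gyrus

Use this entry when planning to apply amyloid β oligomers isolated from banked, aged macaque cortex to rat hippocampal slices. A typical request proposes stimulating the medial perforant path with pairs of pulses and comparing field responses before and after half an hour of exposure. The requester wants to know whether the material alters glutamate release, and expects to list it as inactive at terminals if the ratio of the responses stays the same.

These oligomers are brain-derived, and the pathway is not CA3-CA1. Low doses of synthetic oligomers can raise release without changing the paired-pulse ratio at mouse CA3-CA1 synapses. Here, assume neither that this happens nor that the ratio is reliable. Results differ between labs and doses, so measure the direction yourself.

1. Assign slices to imaging first, with matched oligomer and vehicle exposures. This matters most, because imaging bypasses the AMPA receptors on which the ratio depends.

2. Keep 300 µm slices at 35°C in ACSF containing 2 mM calcium, 1 mM magnesium, 10 µM NBQX and 50 µM APV. The blockers limit recurrent activity.

3. Add 20 µM FM1-43, wait 3 minutes, give 1,200 stimuli at 10 Hz, and leave the dye for 2 more minutes so that recycling vesicles take it up.

4. Wash for 15–20 minutes with 0.2 mM ADVASEP-7 to remove surface dye.

5. Unload every slice at 5 Hz, imaging every 15 seconds. A fixed rate makes half-lives comparable.

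6. For supporting recordings, use separate slices without the blockers. Measure the ratio before and 10 minutes after adding 100 µM cyclothiazide, alongside time-matched solvent controls. This desensitization inhibitor can raise the control ratio, lower it or leave it alone.

7. Collect at least 10 stable minutes at 0.067 Hz with pulses 50 ms apart. Add 10 nM oligomers or vehicle and remeasure at 30 minutes, dividing the second slope by the first. Continue the slices without cyclothiazide to separate drug effects from drift.

8. If cyclothiazide raises the control ratio, test whether oligomers blunt that rise. Otherwise, do not invoke masking by desensitization, since that idea requires a rise.

9. Classify the extract from step 5. Enter a shorter half-life than vehicle as increased release, a longer one as decreased release, and a close match as no detectable change.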